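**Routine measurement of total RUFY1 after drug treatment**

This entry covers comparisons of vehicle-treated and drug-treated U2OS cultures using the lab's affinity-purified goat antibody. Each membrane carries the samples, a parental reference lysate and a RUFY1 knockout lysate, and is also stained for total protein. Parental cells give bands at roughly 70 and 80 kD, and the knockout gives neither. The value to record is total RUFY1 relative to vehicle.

1. Count both bands, because both disappear in the knockout. Exclusion is for bands that survive depletion, such as the 70 kD band that sc-398740 gives in HeLa.
2. Measure each as area × (band mean − background mean), with bands bright on dark, to remove membrane background.
3. Add the two and divide by the lane's total-protein signal to correct for loading.
4. Divide by the same membrane's vehicle mean, because exposures vary between blots.
5. Record the result as total RUFY1, since both isoform bands are validated for this antibody.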